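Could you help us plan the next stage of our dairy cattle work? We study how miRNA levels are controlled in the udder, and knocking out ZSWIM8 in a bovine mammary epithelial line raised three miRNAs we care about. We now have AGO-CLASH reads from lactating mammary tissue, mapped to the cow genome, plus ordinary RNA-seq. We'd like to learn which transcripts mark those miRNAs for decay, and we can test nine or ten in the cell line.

Most people would start with the sites that have the most chimeras, perhaps favoring highly expressed transcripts. In a mammal, neither measure reliably picks out triggers. An ordinary target can collect many reads just by being common or ligating well, whereas decay usually needs extensive pairing at the miRNA's 3′ end. Let your reads tell you which sites are bound, including the thinly covered ones, and let pairing set the order.

Begin by adding some 10 bases upstream of every peak and folding it with its miRNA. Keep sites in either UTR or in noncoding RNA, nuclear transcripts included. You want a perfect seed match (6mer, 7mer-A1, 7mer-m8 or 8mer), seven or fewer mismatches in any run after it, and at least six uninterrupted pairs within the miRNA's final 13 bases.

Next, ask for vertebrate phyloP above zero in the seed match and again in the 3′-pairing stretch. If your cow assembly lacks scores, map the sites to the human genome to obtain them.

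Then comes the ranking. Compute each target's minimum free energy against only the miRNA's 3′ region, using RNAhybrid, and put the most negative on top. Other labs have had uneven results, and cattle may behave differently, so check that counterparts of known triggers, such as NREP for miR-29b, rise to the top where detected.

Choose roughly three per miRNA that your line expresses. Your knockout already suggests that the decay pathway works there. Silence each by CRISPR interference, looking for two guides that lift the miRNA while its passenger strand stays flat. Then cut out the genomic site itself, because knockdown hits often fail at this stage. Make that deletion in both parental and ZSWIM8-null cells. If the null cells still have more miRNA, suspect a second trigger and stack deletions.

Expect few successes. Should you get none, consider overlapping triggers, weak silencing and differences between udder and culture. After that, ease the filters, which would miss a cattle-specific site or one with little 3′ pairing.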